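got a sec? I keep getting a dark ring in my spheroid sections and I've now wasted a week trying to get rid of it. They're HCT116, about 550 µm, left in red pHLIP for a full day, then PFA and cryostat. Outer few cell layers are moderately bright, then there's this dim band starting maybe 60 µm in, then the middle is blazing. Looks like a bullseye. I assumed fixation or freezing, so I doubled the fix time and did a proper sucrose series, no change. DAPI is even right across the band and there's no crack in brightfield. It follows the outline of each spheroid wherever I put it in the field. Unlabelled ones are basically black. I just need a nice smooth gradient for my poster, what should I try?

My best bet is that the ring is real, and you're seeing two separate signals. Peptide sticks to the outer layers regardless of pH, giving a moderate rim. The dim band gets less of this adsorption and isn't acidic enough for much insertion. The blazing middle is probably acidic: inserted peptide seems to be retained, so over a full day the core can far outshine the rim. Necrosis could contribute too, since HCT116 spheroids that size often have a dying core, and dead cells can trap labelled peptide regardless of pH.

Even DAPI, intact sections and a ring that follows the outline argue against processing or optics, so stop changing the fixation.

- Check your existing DAPI images for shrunken or fragmented nuclei in the centre, and H&E a neighbouring section. If the bright zone matches the necrosis, suspect trapping. Signal in intact cells around it fits acidity better.
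- Next run, label parallel spheroids with a non-inserting control such as K-pHLIP, carrying the same dye, and add a fixable dead-cell stain before PFA. The control should label the rim but not the core. A core that is equally bright with the control points to nonspecific retention.
- If there is necrosis, try 300 to 400 µm spheroids alongside. They should have less, though they may not be acidic enough for a bright core.

For the poster, I'd show the bullseye with DAPI and a radial intensity profile from several spheroids, in 20 µm bins to resolve the dip, without calling it a pH map yet. There's no reason pHLIP has to give a smooth gradient.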